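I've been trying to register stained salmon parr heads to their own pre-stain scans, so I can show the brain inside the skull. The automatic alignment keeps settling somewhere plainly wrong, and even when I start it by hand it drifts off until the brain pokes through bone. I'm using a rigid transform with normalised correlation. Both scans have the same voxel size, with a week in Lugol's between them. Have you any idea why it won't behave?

Normalised correlation is the likeliest culprit. Iodine makes soft tissue rival bone, so the metric pulls stained eyes and muscle onto the unstained skull.

1. Fit rigidly to six to ten well-spread braincase landmarks, with automatic refinement off. A good fit implicates the metric and may be all your figure needs.
2. To refine it, use mutual information with small steps and a slightly dilated braincase mask. Exclude the eyes, jaws and opercula, which move.
3. If the landmarks won't fit, check for a mirrored stack, then allow uniform scaling or an affine fit, since Lugol's can shrink a cartilaginous parr skull. Fall back on a gentle landmark warp, for display only.

Expect a gap around the brain, and don't rely on otoliths as landmarks, since acidic Lugol's can erode them.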